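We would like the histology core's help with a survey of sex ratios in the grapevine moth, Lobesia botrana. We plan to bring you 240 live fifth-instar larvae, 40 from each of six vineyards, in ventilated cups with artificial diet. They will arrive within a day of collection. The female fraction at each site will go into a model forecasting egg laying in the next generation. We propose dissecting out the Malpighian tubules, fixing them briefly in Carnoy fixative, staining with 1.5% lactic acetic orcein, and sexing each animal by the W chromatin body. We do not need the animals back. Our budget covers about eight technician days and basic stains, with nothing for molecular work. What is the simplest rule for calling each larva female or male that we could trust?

Your proposed rule would call a larva female if its polyploid nuclei contain a dense W body and male if they do not. That is reasonable for a moth with WZ females and ZZ males, and live larvae should provide good tubules. Its weakness is that a poor preparation, or a female with dispersed W chromatin, reads as male. A good control slide would not validate every other dissection, and such errors would lower your egg forecast.

The workload is 240 / 8 = 30 larvae per day, feasible but with little room for repeats. So it is worth asking whether the same animals offer a positive sign of maleness.

They should. By the fifth instar, male tortricids have paired testes lying dorsally around the fifth abdominal segment, much larger and more compact than the larval ovaries. They are often visible through the skin, but Lobesia body color varies, and gut contents or fat could hide them. Failure to see them in an intact larva could therefore produce false females, possibly at different rates among vineyards. Since you do not need the animals back, opening them removes most of that difficulty and takes less work than preparing tubules. Younger larvae would be harder, but yours are all in the final instar.

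I would open each larva under a stereomicroscope and call it male when paired testes are present, and female when that region is intact and clearly exposed but holds only small ovarian rudiments or no testes. I am fairly confident that this will sex nearly all of them within your budget. Confirm the calls against your orcein method on the first 20 or so, drawn from all six sites, and record damaged or visibly parasitized specimens with unclear gonads as undetermined.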